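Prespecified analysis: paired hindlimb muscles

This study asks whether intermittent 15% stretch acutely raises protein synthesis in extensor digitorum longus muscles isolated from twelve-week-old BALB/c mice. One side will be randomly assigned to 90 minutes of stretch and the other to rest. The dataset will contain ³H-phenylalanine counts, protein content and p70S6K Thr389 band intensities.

The primary outcome will be the within-mouse difference in phenylalanine incorporated per mg protein per hour, with both muscles kept in high-glucose DMEM (25 mM) throughout. We will avoid Krebs-Henseleit buffer because it risks a false negative: even when it contains glucose and 1× MEM amino acids, mTOR signaling may increase while synthesis shows no detectable change. Band intensities therefore cannot certify the bath. Since the evidence for this choice is modest, the main series will start only after preliminary pairs show greater incorporation with stretch.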